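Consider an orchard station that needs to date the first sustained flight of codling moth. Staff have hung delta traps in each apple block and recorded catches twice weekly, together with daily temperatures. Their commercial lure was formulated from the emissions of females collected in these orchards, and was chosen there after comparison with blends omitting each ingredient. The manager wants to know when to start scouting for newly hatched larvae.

Trap records depend on how well the bait suits the population. Where a lure rests on insects from elsewhere, or includes a traditional ingredient that local insects scarcely produce, catches may be needlessly low. The remedy in that case is to build blends from local emissions and test leaving out the traditional ingredient. Here the product already rests on both checks, made in the same orchards. Reformulation is unnecessary, and the ordinary procedure applies.

Confirm that the captured insects are codling moths and that lures and liners were replaced on schedule. For each inspection, divide the catch by the number of trap-days, excluding traps that fell or were lost. Plot these rates and take the start of sustained capture as the reference date, called the biofix. From that date, accumulate degree-days using the locally recommended model. A simple daily estimate is the mean of the maximum and minimum temperatures minus 10 °C, with negative values set to zero. Begin scouting shortly before the total reaches the model's threshold for first egg hatch.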